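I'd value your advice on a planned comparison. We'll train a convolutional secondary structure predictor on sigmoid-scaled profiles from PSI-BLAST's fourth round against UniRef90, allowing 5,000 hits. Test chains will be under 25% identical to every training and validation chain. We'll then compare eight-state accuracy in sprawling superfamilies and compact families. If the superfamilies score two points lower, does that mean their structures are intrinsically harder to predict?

Most readers would first ask about leakage from training, but your identity cutoff is the standard protection against it.

My concern is that one procedure will travel different distances in your two groups. A search that feeds on its own results soon stops in a small, tight population, but keeps spreading in a diverse one, where its summary can become less representative of the starting case.

Compact families may converge early, while superfamilies go on contributing remote members with different local structures. These probably muddy the profile. Some or all of your gap could come from feature preparation, and be wrongly attributed to the proteins.

Late profiles can predict secondary structure less well than early ones. Round 3 can fall a point or two below a stack of rounds 1 and 2, and round 4 further still, which is about the size of your supposed effect. Findings elsewhere are mixed, so check it directly.

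Save every round, and retrain with the first two 20-column blocks plus the one-hot sequence. Separately, try raw log-odds, which may be slightly better than sigmoid scores. Compare the family gap on validation chains across several seeds, with bootstrap intervals. If iteration is responsible, the gap should narrow with the early stack. Settle the input that way before opening the test set.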